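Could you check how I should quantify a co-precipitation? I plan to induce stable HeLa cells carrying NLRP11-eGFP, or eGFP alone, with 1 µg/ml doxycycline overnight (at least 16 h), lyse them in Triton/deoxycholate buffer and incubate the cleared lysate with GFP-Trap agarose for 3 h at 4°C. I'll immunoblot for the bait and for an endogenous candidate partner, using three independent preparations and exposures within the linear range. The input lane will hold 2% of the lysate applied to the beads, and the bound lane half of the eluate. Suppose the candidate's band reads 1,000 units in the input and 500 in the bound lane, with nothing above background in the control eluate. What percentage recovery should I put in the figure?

Let's follow the candidate from the cell to the band. At lysis, some dissolves and some may leave with the pellet. We sample the input after clearing, so anything pelleted is missing from both sides of our fraction. That simply defines the denominator as the soluble protein offered to the beads.

Next come three hours with GFP-Trap and the washes. Some candidate was never bound to NLRP11, some sits on bait that escapes capture, and some dissociates in the detergent. These losses could be substantial, and would matter if we claimed to measure the fraction bound inside the cell. For recovery, though, they are part of what we are measuring. Could the candidate instead be arriving by sticking to agarose, the nanobody or eGFP? To explain our band, that route would have to give a comparable signal in the control eluate, and we see nothing above background.

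Then we elute and load. Only half of the eluate reaches the gel, so we must double its signal, just as we scale up the input. Provided both lanes are on the same membrane, at the same exposure and with background subtracted, two bands only twofold apart and within the linear range can be compared directly.

Now we do the arithmetic. The input's 1,000 units represent 2%, so 50,000 units went onto the beads. The bound lane's 500 units represent half, so 1,000 units came back, and 1,000 divided by 50,000 is 2%. We put 2% recovery in the figure, described as the percentage of the candidate in the cleared input that co-precipitated with NLRP11-eGFP, with the control marked as not detected. We calculate it separately for each preparation and give the loaded fractions in the legend.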